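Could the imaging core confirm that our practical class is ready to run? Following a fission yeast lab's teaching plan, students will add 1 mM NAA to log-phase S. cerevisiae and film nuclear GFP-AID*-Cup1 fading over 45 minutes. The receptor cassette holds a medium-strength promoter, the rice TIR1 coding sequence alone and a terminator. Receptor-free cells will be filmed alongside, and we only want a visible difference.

Photobleaching is the obvious worry, but your receptor-free cells will show how much fading happens without degradation.

The plan also crosses from one species to another, and design choices that help in their original host can hinder in a new one. The choice that matters here is joining Skp1 to TIR1. It improves depletion in fission yeast, yet in budding yeast, for unknown reasons, it stretches nuclear clearance from about 20 minutes to about two hours, which would outlast your film.

That delay requires the fusion, however, and your cassette encodes TIR1 alone. You already have the faster receptor. It lowers starting fluorescence by roughly 30%, leaving plenty to watch. Run the class as written, adding NAA in early log phase and taking a frame every few minutes.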